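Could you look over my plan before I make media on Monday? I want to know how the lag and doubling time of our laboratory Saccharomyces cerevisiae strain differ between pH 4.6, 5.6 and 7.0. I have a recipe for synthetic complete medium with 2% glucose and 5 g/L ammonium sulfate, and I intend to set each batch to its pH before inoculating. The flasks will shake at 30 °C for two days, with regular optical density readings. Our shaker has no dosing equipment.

Run as written, your curves would carry the wrong pH labels, because ammonium uptake drives cultures toward pH 3.4. Strong buffer would mislead you differently: at pH 7, even about 35 mM citrate-phosphate causes a long lag, which you might blame on pH. Switching entirely to urea can slow growth markedly and pushes pH upward.

Use both nitrogen sources so that their effects largely cancel. Per liter, combine 2.5 g ammonium sulfate, 2.5 g urea, 20 g glucose, your supplement and 1.7 g yeast nitrogen base without amino acids or ammonium sulfate.

Very dilute buffer then suffices. Add Na₂HPO₄ and citric acid, respectively, at 9.4 and 5.3 mM for pH 4.6, 11.6 and 4.2 mM for pH 5.6, and 16.5 and 1.8 mM for pH 7.0. Adjust with either stock and filter-sterilize, since heat decomposes urea.

Expect pH to fall by up to half a unit. Few strains have been checked, so pilot yours beside ordinary medium, comparing growth and measuring supernatant pH at the start, midway and at harvest.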